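**Exchange trifluoroacetate before measuring epilancin potency**

In bench experience, an epilancin purified by HPLC with trifluoroacetic acid (TFA) gives much lower minimum inhibitory concentrations (MICs) after repeated lyophilization from dilute HCl. Simply drying this cationic lantibiotic and dissolving it in water makes it look much weaker, so do the HCl exchange before assaying it.

The likely reason is leftover trifluoroacetate, although the treatment could also improve solubility or break up aggregates. Ordinary lyophilization removes free TFA but leaves trifluoroacetate paired with basic residues. HCl converts it to volatile TFA, leaving the peptide as its chloride salt.

Allow four to five days for the exchange.

1. Dilute the pooled fractions with enough water to freeze well, and lyophilize them.
2. Dissolve the peptide in 2 mM HCl. As a starting volume, try 3 mL per mg, which supplies about two equivalents per basic group for a 3 kDa peptide with eight such groups. Avoid much stronger acid, which can damage dehydroamino acids.
3. Freeze the solution in liquid nitrogen and lyophilize it overnight.
4. Repeat steps 2 and 3 at least twice more. This works, though the minimum number of rounds is not established.
5. Dissolve the solid in sterile water. Measure the concentration now, because the salt mass has changed and handling loses peptide.
6. Dilute twofold for the assay, covering 20 to 0.01 µM for sensitive strains.

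Confirm the intact mass by mass spectrometry. To claim that trifluoroacetate is gone, measure it by fluorine NMR or ion chromatography.

The benefit is known for epilancin 15X, whose MICs after exchange are below about 1 µM against sensitive staphylococci. A different test species or a single substitution can shift the MIC more than tenfold, so weak activity need not mean a failed exchange. Exchange is also the best bet for other epilancins and similar cationic lantibiotics, though the gain may differ. Material never exposed to TFA has no trifluoroacetate to exchange, so dissolving it directly in water remains reasonable.

If you work with a different peptide and need to know whether the extra days pay off, split one batch, lyophilize half three times from 2 mM HCl and half three times from water, and run replicate MICs together at measured, matched molar concentrations. Keep the exchange if it consistently improves potency more than twofold, and otherwise look to strain, concentration or structure to explain weak activity.

By default, lyophilize every TFA-purified epilancin from 2 mM HCl at least three times, treating all batches and analogs identically so that preparation differences are not mistaken for structural effects.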